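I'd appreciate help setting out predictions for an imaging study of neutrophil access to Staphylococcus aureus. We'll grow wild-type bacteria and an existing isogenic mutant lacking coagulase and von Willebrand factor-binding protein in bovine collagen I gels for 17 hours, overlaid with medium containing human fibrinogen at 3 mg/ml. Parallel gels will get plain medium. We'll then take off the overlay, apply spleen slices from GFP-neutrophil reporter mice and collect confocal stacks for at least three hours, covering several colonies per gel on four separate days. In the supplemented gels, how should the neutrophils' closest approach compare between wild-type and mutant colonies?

Neutrophils should stop farther from wild-type colonies, leaving a largely cell-free zone around them, while they should reach the edge of mutant colonies and often make direct contact.

Coagulase and von Willebrand factor-binding protein both activate prothrombin, traces of which usually accompany plasma-derived fibrinogen. Over 17 hours, wild-type colonies can therefore build a tight fibrin coat and a wider surrounding meshwork. That fibrin is insoluble and stays when you remove the overlay. The double mutant lacks both activators, so it should build little or none.

You might wonder whether mouse neutrophils would stall simply because the fibrin is human. That would require them to depend on species-specific adhesion to get through it. However, mouse neutrophils can bind human fibrinogen and fibrin, and their movement through three-dimensional gels depends much more on squeezing through pores than on gripping particular ligands. Both strains also receive the same fibrinogen, so any general effect of the human protein is shared. The species difference is therefore no reason to change the prediction.

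Expect the wild-type gap to roughly match the width of each colony's meshwork, with neutrophils collecting at its outer boundary, and the mutant gap to be near zero. In plain medium, both strains should be about as accessible as the supplemented mutant. Measure from the colony surface, and compare strains using the four days as your independent replicates.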